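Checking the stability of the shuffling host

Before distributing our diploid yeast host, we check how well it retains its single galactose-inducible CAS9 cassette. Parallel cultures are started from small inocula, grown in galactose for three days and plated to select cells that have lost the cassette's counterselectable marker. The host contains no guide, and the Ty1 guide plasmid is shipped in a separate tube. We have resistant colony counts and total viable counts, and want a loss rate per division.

Cas9 needs a guide to cut at repeats. When it has one, days of induction kill most diploid cells and leave altered survivors, most of which have lost CAS9, probably through the cutting. These cultures have no guide, so the losses are spontaneous and ordinary fluctuation analysis applies.

1. Confirm that final viable counts are similar across cultures, because the calculation assumes comparable numbers of divisions.
2. Estimate m, the mean number of loss events per culture, with a Luria–Delbrück likelihood fit. A simple average of colony counts would overweight early events. Correct for the fraction plated if you did not plate everything.
3. Divide m by the final number of cells per culture, which approximates the number of divisions. Report the confidence interval and the medium, since growth conditions can affect the rate.
4. Test a resistant colony from each of several cultures for CAS9 by PCR, because a marker mutation can also give resistance.
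5. Discard the negative isolates and distribute a verified positive stock. There is no reason to expect shuffled genomes among them.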